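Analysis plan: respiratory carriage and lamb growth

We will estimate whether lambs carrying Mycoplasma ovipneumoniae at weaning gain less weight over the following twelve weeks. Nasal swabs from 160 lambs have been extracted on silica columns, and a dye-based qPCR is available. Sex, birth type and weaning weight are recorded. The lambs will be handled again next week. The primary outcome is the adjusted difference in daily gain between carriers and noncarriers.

Carrier status will be settled before growth is modeled. Nasal extracts can remain so inhibitory after column purification that tenfold dilution reveals several times more positives. Testing only neat DNA could fill the comparison group with carriers and mask a growth effect.

Every extract will therefore be run neat and at 1:10. Amplification with the correct melt peak in either well will count as positive. Diluted Cq minus neat Cq should be about 3.3, and clearly lower values will be flagged as inhibition. We will also tabulate dilution-only and neat-only positives, since the worst-affected extracts give no neat Cq.

Even diluted nasal extracts can miss most carriers. Next week we will collect nasopharyngeal swabs, which offer more target with less background DNA and inhibition, and test them identically. These will define carriage, and growth will be measured from that visit. Nasal results will enter a secondary analysis as detectable shedding.

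Evidence for the dilution benefit is limited, so later batches will be run neat if shifts stay near 3.3 and nothing is rescued.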